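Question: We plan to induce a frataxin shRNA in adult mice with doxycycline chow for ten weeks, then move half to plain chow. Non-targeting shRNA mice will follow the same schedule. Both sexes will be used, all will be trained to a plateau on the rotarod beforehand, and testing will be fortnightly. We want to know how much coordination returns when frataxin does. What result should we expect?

Best answer: Practice effects are the usual worry with repeated rotarod tests, but training to a plateau largely deals with those.

I would look at the switch, because one action both restores your protein and ends a drug exposure. A burden that healthy animals carry easily can be too much for weakened ones. Lifting it then helps only the weakened group, just as correcting their defect would.

Doxycycline inhibits mitochondrial translation, and your knockdown mice already have compromised mitochondria. So they may well improve on plain chow while the controls stay level, even with brain frataxin still far below normal. You would get a genotype × withdrawal interaction under either explanation, and could credit frataxin with too much. The evidence for this drug sensitivity is thin and other labs' results are mixed, so check it in your colony.

To measure what frataxin contributes, put it back while doxycycline continues. Recode the cDNA to escape the shRNA, package it in an AAV that reaches the affected cells, and pilot doses for near-normal expression without overloading the heart. Once deficits appear, randomize mice, balanced for performance, to this vector or an empty one, with their chow unchanged. Keep your withdrawal group for comparison. Follow weight and rotarod for about twelve weeks, measuring protein in nervous tissue, heart and muscle at baseline, early in recovery and at the end.

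Improvement only after withdrawal would point towards the drug, once you have excluded poor delivery, vector toxicity and prior neuron loss. Improvement over empty vector on continued doxycycline would support rescue by frataxin.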